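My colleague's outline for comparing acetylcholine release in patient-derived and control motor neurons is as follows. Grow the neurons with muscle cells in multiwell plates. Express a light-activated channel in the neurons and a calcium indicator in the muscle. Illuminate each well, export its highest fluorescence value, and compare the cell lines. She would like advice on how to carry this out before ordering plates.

Exporting the highest value is customary, but it could miss a serious defect. In pooled C. elegans, impaired vesicle loading or priming can leave peak calcium normal while the signal declines sooner. Treat that as a risk to check in these cultures. Pilot 120 seconds of stimulation, subtract baseline and light offset, and compare raw peaks alongside ΔF(t)/ΔF(peak). Rely on the decline only if a known release-defective culture separates reproducibly from control scatter. Even in worms, some priming mutants lack it, so test apparently normal lines electrophysiologically before clearing them.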